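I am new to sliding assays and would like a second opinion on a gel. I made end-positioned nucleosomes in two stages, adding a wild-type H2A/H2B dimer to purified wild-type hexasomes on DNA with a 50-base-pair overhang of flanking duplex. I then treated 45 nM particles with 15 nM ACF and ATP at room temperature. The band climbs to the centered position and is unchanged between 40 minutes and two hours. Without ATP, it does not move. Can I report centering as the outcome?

Yes, you can. An early plateau is deceptive when one acidic patch is defective and the intact one faces the flank. Limiting ACF may then need days to push the octamer onward, and you would follow it for about 90 hours beside an excess-enzyme reaction.

Your hexasome and added dimer are both wild type, so the two-stage assembly gave you symmetric nucleosomes, which ACF keeps centered. Express each band as a share of its lane, replicate your present time course, and report the plateau with its no-ATP control.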